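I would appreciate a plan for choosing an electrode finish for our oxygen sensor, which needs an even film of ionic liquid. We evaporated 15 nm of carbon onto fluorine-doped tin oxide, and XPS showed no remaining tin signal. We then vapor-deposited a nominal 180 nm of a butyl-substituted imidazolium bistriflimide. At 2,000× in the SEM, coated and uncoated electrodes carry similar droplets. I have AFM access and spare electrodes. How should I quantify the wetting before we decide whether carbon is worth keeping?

First find out whether those droplets are still on carbon. An ionic liquid can displace a thin evaporated coating, and your XPS describes the electrode before it was wetted. Your dose is roughly 240 monolayers, while similar coatings on indium tin oxide can open by about 100–200. That guide rests mainly on qualitative imaging, so you need to find the limit for your own support.

1. Prepare electrodes with 25, 50, 100, 150 and 200 monolayers. Convert thickness using h = [M/(N_A ρ)]^(1/3), where M is molar mass, N_A is Avogadro's constant and ρ is density. Expect 0.7–0.8 nm per monolayer. Include a separate uncoated electrode in each run, and save both finishes undosed.

2. Inspect these and your present samples at 20,000–100,000× before measuring any droplet. This is the decisive step. Between droplets and inside pinholes, look for oxide grains, carbon that has drawn back, and little droplets among much larger ones. Use the undosed pieces to recognize each texture.

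3. Scan questionable areas by AFM for steps around 15 nm. A returning tin signal would corroborate damage, but liquid may conceal it, so a negative spectrum is inconclusive.

4. Leave out damaged regions and coating borders, where liquid can work its way underneath. Avoid using adjacent bare oxide as the control, since its droplets can be enlarged.

5. Compare AFM contact angles on both finishes at one dose below the onset of damage. Try 50–100 monolayers if the images allow. If everything is damaged, call the angles apparent values on an altered surface, and go lower before calculating adhesion.

6. Read the series as a whole and compare roughness. A continuous film followed by droplets at higher doses may mean they rest on a wetting layer, so beading need not imply weak attraction.

Hold off on rejecting carbon for poor wetting. Exposed oxide would probably make the finishes look alike, and replicates at the same dose would share that error.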